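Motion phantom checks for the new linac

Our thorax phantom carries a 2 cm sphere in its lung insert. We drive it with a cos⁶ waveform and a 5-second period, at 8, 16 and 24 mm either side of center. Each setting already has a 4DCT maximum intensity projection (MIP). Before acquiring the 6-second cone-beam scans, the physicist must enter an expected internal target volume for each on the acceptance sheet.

The usual entry is slightly below the MIP volume, since the scan covers a whole breath. That badly overpredicts the larger settings. Briefly visited positions reach too few projection angles, and the contour collapses abruptly to little more than the sphere at exhale.

1. Calculate V = πd³/6 and the swept volume V + πd²A/2, with diameter d and amplitude A from center. V is 4.2 cc, and the MIPs should approach 9, 14 and 19 cc.
2. Enter the MIP volume for 8 mm, because the envelope survives through 10 mm.
3. Enter 1.2V, about 5 cc, for both 16 and 24 mm. From 15 mm, extra travel adds almost nothing, leaving 40% of the MIP or less.
4. Measure any setting between 10 and 15 mm, since the drop is too sharp to interpolate.
5. Threshold at −600 HU and remove artifacts in a fixed lung window, so contours are comparable.
6. Confirm with a 60-second scan, which should restore the envelope up to 20 mm. Never accept a collapsed contour as the full path.

These expectations rest on one sphere size and scanner model, so sweep the amplitude on new equipment.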